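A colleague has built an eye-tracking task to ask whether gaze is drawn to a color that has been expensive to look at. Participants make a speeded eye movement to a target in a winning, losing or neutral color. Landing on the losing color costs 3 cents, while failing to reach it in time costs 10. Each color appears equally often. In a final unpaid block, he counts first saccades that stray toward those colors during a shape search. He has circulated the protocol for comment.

As written, the task pays people to look at the losing color. What counts is the expected payoff for landing minus the payoff for failing, which here is +7 cents. Stray saccades at test could simply be a reinforced habit.

The essential revision is to charge for successful landings and attach no outcome to failed or late saccades, whatever the color. A landing on the losing color should subtract 10 cents on 80% of trials and add 10 on 20%. Swap the proportions for the winning color, and keep neutral at nothing.

He may fear that participants will stop looking. With keypresses they largely carry on, but that is less certain for saccades, so he should inspect pilot landings and timeouts by color and block.

Equal presentations will probably leave fewer successful loss trials, which could itself weaken capture. He should draw each target from the colors with the fewest landings so far.

He should also ask participants why their balance changed, and test whether mentioning color interacts with distractor condition. Finding neither loss capture nor an interaction would make deliberate avoidance less plausible without ruling it out.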